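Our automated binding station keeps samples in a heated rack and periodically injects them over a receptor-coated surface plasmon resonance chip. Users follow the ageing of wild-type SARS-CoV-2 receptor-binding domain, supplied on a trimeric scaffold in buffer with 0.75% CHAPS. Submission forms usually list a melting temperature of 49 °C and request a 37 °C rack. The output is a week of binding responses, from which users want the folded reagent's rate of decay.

Each response comes from protein that can still bind after its time in the rack, so it reflects heat-driven unfolding as well as ageing. This trimer melts around 49 °C without detergent but around 37 °C in 0.75% CHAPS. The requested setting would unfold roughly half immediately.

1. Obtain a tryptophan fluorescence melt from 20 to 95 °C in the submitted buffer, because that curve determines the rack setting. The midpoint is the steepest part of the first barycentric wavelength transition.

2. Include a CHAPS-free control. The detergent's role is probable rather than established, and shifts elsewhere vary in sign and size, so every new combination needs checking.

3. Set the rack 10–12 °C below the midpoint and before the transition starts, to keep nearly everything folded. For this reagent, default to 25 °C.

4. Inject on days 0, 1, 3 and 7 alongside freshly thawed −70 °C reference, which controls for chip drift. Rapid loss suggests excess heat.

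5. Judge folding from the melt, because protein may refold in a cooler flow cell and aggregates can appear late.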